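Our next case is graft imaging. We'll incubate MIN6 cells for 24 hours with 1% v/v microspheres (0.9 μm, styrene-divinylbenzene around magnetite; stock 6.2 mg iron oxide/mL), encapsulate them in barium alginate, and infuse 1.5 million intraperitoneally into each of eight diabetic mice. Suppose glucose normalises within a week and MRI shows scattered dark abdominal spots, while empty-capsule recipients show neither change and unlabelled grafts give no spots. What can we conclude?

We have two observations to explain, each with its own control. Empty capsules leave the mice diabetic, so neither the alginate nor the infusion accounts for the fall in glucose, and spontaneous recovery is unlikely. That points to insulin from the MIN6 cells. For the images, we expect magnetite to disturb the local magnetic field and darken the surrounding tissue. Bowel gas can also look dark, but it would appear in the controls too. Since neither empty capsules nor unlabelled grafts give spots, we can assign them to the label.

We might wonder whether taking up the microspheres kills the cells or impairs their insulin secretion, so that we damage the graft we want to follow. A 1% dilution gives 62 μg of iron oxide per mL, or roughly 45 μg of iron per mL, which is an ordinary concentration for cell labelling, and the polymer limits contact between the magnetite and the cell. More decisively, damage severe enough to change our conclusion would have to leave too little insulin output to correct the diabetes. Yet the mice carrying labelled cells are the very ones whose glucose normalises within a week. Insulin leaking from dying cells could not maintain that, because it clears from the blood within minutes and the stores would not be replenished. Any cost of labelling is therefore too small to stop this dose of cells from doing its job.

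We conclude that the labelled, encapsulated MIN6 cells remain functional enough to restore normal blood glucose over the period observed, and that the microspheres make the graft detectable by MRI, with the dark spots marking capsules or clusters of capsules dispersed through the peritoneal cavity.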